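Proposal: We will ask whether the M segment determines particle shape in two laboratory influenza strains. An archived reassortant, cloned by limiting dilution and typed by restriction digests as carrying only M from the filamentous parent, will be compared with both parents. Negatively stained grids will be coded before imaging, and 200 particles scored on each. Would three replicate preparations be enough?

Review: Observer bias is the usual objection to scoring shapes, but the coded grids answer it. My concern is that every replicate descends from one stock whose identity rests on a few sampled sites. Repetition faithfully reproduces whatever such a stock contains, including anything the typing overlooked.

A reassortant cloned this way can retain both parents' versions of a segment, probably because several particles founded the culture. Digests can miss a share large enough for ordinary sequencing to see, and such stocks often carry amino acid changes too. If some particles have the other parent's M, you could count too few filaments and conclude that M explains only part of the difference.

Before fixing the number of replicates, sequence all eight segments from the passage to be imaged, together with your own parental stocks. Inspect the traces for double peaks wherever the parents differ, and list any new substitutions. Then plaque-purify again, and genotype and image several subclones, which should agree if the stock is uniform. Because they share their founder's mutations, spend the remaining microscope time on independently derived reassortants and the reciprocal genotype.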